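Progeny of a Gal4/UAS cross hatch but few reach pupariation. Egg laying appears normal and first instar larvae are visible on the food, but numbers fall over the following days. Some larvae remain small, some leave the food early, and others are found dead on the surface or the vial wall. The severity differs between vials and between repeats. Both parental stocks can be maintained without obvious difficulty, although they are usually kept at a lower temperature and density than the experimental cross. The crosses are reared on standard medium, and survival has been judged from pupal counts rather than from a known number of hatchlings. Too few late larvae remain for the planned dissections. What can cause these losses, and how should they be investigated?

The variation between vials makes rearing conditions the best first bet, particularly crowding and food that dries out or turns soupy. Next is transgene toxicity, including expression outside the intended tissue, which worsens with temperature as Gal4 becomes more active. Healthy parental stocks exclude neither, since they are kept cooler and less crowded, and neither expresses the transgene under Gal4.

One experiment separates these. Collect eggs for about four hours and transfer 40 first instars into each fresh vial, with at least three vials per genotype. Compare the experimental cross with each parent crossed to the background strain, at both the experimental temperature and 18°C. Count pupae until no more appear, allowing about twice as long at 18°C as at 25°C.

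If everything survives, crowding was the likely cause, so keep that density. If all genotypes die, check the actual incubator temperature, hold humidity near 60 to 70%, and replace the food, especially if it is slimy or sour. If only the driver control and experimental larvae die, suspect Gal4 itself and change driver.

Losses confined to the experimental cross indicate transgene toxicity. Check the expression pattern with UAS-GFP, then rear cooler or use a more specific driver. Failing that, add tub-Gal80ts, rear at 18°C, and shift to 29°C for 24 to 48 hours before dissection.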